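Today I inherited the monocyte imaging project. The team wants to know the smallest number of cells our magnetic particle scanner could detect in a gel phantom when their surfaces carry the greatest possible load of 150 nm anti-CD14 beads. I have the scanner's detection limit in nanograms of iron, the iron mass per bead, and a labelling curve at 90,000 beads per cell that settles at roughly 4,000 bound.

The arithmetic is easy: minimum cells = iron detection limit ÷ (beads per cell × iron per bead). My concern is the 4,000. It came from one batch of suspension, and that can leave cells only about half loaded. If so, I would be telling the team they need twice as many cells as they do.

Having over 95% of the beads left is no reassurance. It may be that only a few carry enough well-oriented antibody to attach readily, and once those are gone the curve goes flat. Extending the incubation or reusing the liquid would then gain little. I have to keep supplying new beads until the cells take no more.

1. I'll make parallel samples for one to five rounds, each with a million monocytes in 100 µL of chilled PBS plus BSA.
2. I'll add 90,000 beads per cell, working out the mass from our product's count per microgram, and leave them at 4°C for 30 minutes with a gentle mix every 10.
3. I'll spin for 10 minutes at 300 × g, draw off the supernatant, resuspend, and dose with fresh stock wherever another round is due.
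4. I'll wash finished samples twice by centrifugation, count the cells, and measure iron against bead standards that also contain cells.
5. I'll process CD14-negative cells the same way, so that gradual nonspecific sticking isn't mistaken for specific loading.
6. I'll give one more sample three rounds' worth of beads and time all at once. The case for exchanging beads over simply adding more is not well documented, and this checks it for our product.
7. I'll find where loading levels off across rounds, which I expect around the third, and put that value into the formula.

Should the later rounds add nothing, I can keep 4,000. Either way, my detection estimate will state the labelling procedure it assumes.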